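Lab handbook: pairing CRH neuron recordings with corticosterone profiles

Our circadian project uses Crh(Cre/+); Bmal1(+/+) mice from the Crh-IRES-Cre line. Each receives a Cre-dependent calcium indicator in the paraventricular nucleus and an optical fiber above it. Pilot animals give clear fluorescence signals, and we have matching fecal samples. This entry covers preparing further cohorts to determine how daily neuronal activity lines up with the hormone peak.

These recordings arise when Cre activates the indicator in CRH neurons, whose calcium changes then alter fluorescence. Two Cre copies become relevant when deleting floxed Bmal1, since one may leave enough protein to sustain normal rhythms. Our mice have wild-type Bmal1 and nothing is being knocked out, so standard breeding applies.

1. Mate Cre carriers with wild-type partners and keep heterozygotes. One copy supplies the signal while preserving an unmodified Crh allele.
2. Allow surgical recovery and a week in the recording cage, because stress raises corticosterone.
3. After one day without light, record for three days in darkness and collect pellets in four-hour bins. This removes direct driving by the light cycle.
4. Compare activity and hormone peaks within each mouse, allowing for fecal delay, because averages blur individual timing.
5. Confirm indicator expression and fiber placement histologically to establish the signal's source.

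If you later introduce floxed Bmal1, check deletion by co-staining, as dosage findings vary from lab to lab.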